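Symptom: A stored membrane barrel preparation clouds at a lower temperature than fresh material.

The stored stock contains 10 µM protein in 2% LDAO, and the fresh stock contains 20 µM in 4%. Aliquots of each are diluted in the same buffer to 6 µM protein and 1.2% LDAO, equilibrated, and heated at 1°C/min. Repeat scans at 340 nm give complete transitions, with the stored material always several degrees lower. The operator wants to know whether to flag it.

Diagnosis: A hasty verdict would blame the unequal stock strengths and wrongly clear the stored preparation. That explanation applies when samples enter the instrument at different absolute concentrations. In that case, the one richer in both protein and detergent can aggregate later despite an equal ratio. Here, both are equilibrated and scanned at 6 µM and 1.2% LDAO on the same ramp, so the direct comparison is valid.

Action: Subtract a 1.2% LDAO blank and fit each trace to A(T) = A0 + ΔA/[1 + exp((Tm − T)/w)], where A0 is the baseline, ΔA the increase, Tm the apparent midpoint and w the width. Average the midpoints for each preparation. If the gap exceeds the normal variation between fresh refoldings, flag the stored stock as more prone to aggregation and use fresh material. This decision requires no additional concentration series.

Record: Enter the gap along with the final concentrations and heating rate. The scans do not reveal what differs in the stored protein, so check circular dichroism and oligomer content if the cause matters.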